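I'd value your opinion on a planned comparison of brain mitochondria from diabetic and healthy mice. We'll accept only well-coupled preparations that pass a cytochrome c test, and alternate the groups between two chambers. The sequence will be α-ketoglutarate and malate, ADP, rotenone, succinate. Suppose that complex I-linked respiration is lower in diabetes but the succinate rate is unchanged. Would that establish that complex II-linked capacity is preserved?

Damage during isolation is the obvious fear, and your acceptance criteria deal with it. However, your argument treats the second measurement as a fresh start, although it takes place in a used mixture.

Wherever metabolism continues without clearance, its products can flatten the very contrast being sought. Breast cancer cells kept in old medium respond poorly to estradiol, probably owing to factors they have released, and respond better when it is renewed daily.

For you, the suspect is oxaloacetate, which strongly inhibits succinate dehydrogenase. Aspartate aminotransferase makes it from α-ketoglutarate and aspartate, a route that rotenone doesn't block. Both succinate rates would be underestimates, and a broader defect might look confined to complex I.

Your result wouldn't establish preservation. Despite rotenone, brain mitochondria started on α-ketoglutarate oxidise succinate at least 40% more slowly than those started on glutamate, and a 20% group difference can be lost. Oxaloacetate is the probable explanation, though it is inferred. Keep your α-ketoglutarate runs separate, and also run each preparation with 10 mM glutamate, 2 mM malate, 2 mM ADP and 10 mM pyruvate. Add about 1.5 µM rotenone and 10 mM succinate, and compare those plateaus. Confirm with a second glutamate protocol, such as succinate before rotenone.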